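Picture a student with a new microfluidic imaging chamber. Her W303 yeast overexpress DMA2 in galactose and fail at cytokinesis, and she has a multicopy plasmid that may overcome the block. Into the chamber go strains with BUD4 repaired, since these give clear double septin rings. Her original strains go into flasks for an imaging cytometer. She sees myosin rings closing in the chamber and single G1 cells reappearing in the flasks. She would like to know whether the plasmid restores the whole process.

A rescue measurement belongs to the BUD4 allele in which it was made, whichever instrument made it. Bud4 stabilizes split septin rings, W303 makes a truncated version, and repairing it can change the answer. Under excess Dma2, hyperactive Tem1 gives septin clearance and growth with either allele, but gives division by cytometry only with the truncation. So the cells in our student's chamber may never finish dividing. If she moved everything into repaired strains, she might miss a real rescue instead.

She needs to vary the allele. That means control, DMA2 alone, plasmid alone and both together, each with repaired and native BUD4. All eight get Shs1-mCherry and Myo1-GFP. A deletion cannot stand in for the truncation, because deleting BUD4 lets septins clear without any suppressor.

She spots all eight and measures their DNA content, adding galactose 30 minutes before G1 release and sampling into the second cycle. A returning 1C peak means division, and rising 4C means replication without separation. She includes uninduced cultures, as full-length Bud4 can harm some engineered strains before induction.

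In the chamber she films the four repaired strains about every two minutes, plus at least the truncated DMA2 strains with and without the plasmid. She calls each collar split, cleared or persistent, since rescued cells often skip the double ring. Constriction, normally four to five minutes after splitting, gets its own score. Rebudding separates failed cytokinesis from mitotic arrest.

Now comes the step that matters most. She confirms the defect with each allele, assembles clearance, constriction, division and growth within that allele, and only then compares. Constriction without 1C suggests faulty septation or separation, and colonies show only proliferation over days.

The mechanism is unknown, and the evidence is limited to W303 with weakened mitotic exit signaling. Some rescues survive repair, and her eight strains will tell her whether this one does.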